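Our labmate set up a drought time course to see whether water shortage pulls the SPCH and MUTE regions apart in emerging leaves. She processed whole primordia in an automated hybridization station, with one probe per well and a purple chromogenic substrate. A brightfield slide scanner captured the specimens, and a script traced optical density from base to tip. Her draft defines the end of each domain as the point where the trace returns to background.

The scanner can only measure precipitate that formed. Widely spaced SPCH cells may produce too little to register, so the trace can flatten before expression ends and exaggerate separation from MUTE. Lowering the threshold cannot recover absent signal. She should establish boundaries in watered and droughted leaves at each time using fluorescent tyramide detection, still with one probe per well. After two days of clearing and wall staining in ClearSee with 1% Calcofluor White, she can map individual positive cells throughout confocal stacks, check them against sense controls, and recalculate overlap from their positions.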